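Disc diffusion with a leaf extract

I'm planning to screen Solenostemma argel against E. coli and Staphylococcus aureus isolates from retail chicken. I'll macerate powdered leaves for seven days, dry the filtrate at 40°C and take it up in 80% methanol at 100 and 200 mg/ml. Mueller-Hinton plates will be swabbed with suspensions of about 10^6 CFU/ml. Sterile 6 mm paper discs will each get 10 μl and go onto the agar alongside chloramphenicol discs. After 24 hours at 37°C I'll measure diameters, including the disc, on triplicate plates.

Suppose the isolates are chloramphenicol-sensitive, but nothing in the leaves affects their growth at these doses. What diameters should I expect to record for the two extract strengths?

The extract discs differ from the chloramphenicol discs in carrying solvent as well as test material. With no drying step or solvent blank specified, any inhibition by methanol would be credited to the leaves. Both strengths carry about the same amount, so comparing them would not expose it.

The question is whether there is enough methanol to clear agar beyond the disc. Each disc holds at most 8 μl, roughly 6 mg. Methanol is a weak antibacterial, needing sustained concentrations of roughly several per cent or more to stop growth. Even without evaporation, spreading through 4 mm deep agar to a radius of 5 mm dilutes it into about 300 μl, giving under 3%. That takes roughly an hour, and dilution continues while methanol also escapes into the air. Cells directly beneath a wet disc may be injured, but those outside should mostly experience only a brief exposure and grow into a lawn. Unlike chloramphenicol, methanol loses its activity after very little dilution.

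The 1 or 2 mg of extract may also stain the agar or leave a precipitate. This could be mistaken for a halo, but inspection would show growth continuing through it.

The expected reading is therefore 6 mm at both 100 and 200 mg/ml for both species, meaning the disc alone with no inhibition zone, while chloramphenicol gives clear zones of roughly 20 to 30 mm. Drying the discs and including an 80% methanol blank would document the absence of a solvent effect, but is unlikely to change these readings.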